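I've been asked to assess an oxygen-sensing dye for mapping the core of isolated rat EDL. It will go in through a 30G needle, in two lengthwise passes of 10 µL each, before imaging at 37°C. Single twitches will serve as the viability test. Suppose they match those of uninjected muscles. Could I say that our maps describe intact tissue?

Placing the sensor means cutting through the thing I want to observe. A narrow cut can disable much of a bundle of long elements, probably because a break anywhere spoils the entire element. EDL fibers run slightly obliquely, so my tracks would cross many of them. I could be mapping injured muscle and calling it normal.

Would twitches warn me? Not reliably. Two such passes cost about 30% of maximal specific force, but the deficit shows mainly at high frequencies and can escape detection at 1 or 60 Hz. The needle alone does it, with no detectable contribution from 20 µL of saline, so even a harmless dye wouldn't spare me.

I couldn't claim intactness, then. I'll compare untreated, needle-only, vehicle and dye muscles at 100–200 Hz after equal handling times, and report absolute specific force beside the maps. If the loss is too great, I'll try one shorter pass and measure again.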